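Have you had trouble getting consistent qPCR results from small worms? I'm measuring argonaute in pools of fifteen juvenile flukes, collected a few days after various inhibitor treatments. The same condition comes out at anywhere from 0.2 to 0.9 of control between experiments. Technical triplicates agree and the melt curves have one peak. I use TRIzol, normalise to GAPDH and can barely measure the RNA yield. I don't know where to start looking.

My best bet is variable RNA recovery from such tiny samples, with an unstable GAPDH next. Tight triplicates only vouch for the final PCR step. Start by comparing raw Cq values across your existing experiments.

1. If both genes drift late in the erratic samples, especially beyond about 30 cycles, suspect losses or carryover. Add 10 to 20 µg glycogen at precipitation, homogenise thoroughly and wash twice with 75% ethanol, or use a micro column kit. Include DNase and a no-RT control, since genomic DNA can also give one melt peak.
2. If GAPDH shifts with treatment, the inhibitors may be affecting metabolism or size. Test three or four other references and use the geometric mean of the best two. An RNA spike added at lysis helps separate this from extraction losses.
3. If GAPDH holds steady while argonaute moves, suspect the biology. Some argonautes are enriched in stem cells, so rebound after treatment matters. Match age, batch and harvest time, use fresh inhibitor aliquots and exclude dying worms.

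The quickest test is to split one large lysate into three portions, each equivalent to fifteen worms, and process them on separate days. Disagreement points to processing, while agreement points to the worms or treatment. If Cq values remain late, move to 40 to 50 worms per pool, with three pools per condition.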